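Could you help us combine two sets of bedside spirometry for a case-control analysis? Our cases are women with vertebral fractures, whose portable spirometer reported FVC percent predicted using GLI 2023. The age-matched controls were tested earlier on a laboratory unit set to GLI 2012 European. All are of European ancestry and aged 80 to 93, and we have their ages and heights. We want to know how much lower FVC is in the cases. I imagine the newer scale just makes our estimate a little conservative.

At these ages it is more likely to exaggerate the deficit. GLI 2023 predicts a larger FVC than the European equation beyond roughly 78 in women of average height (91 in men), so your cases are being divided by a bigger number.

A refitted pooled curve can leave the range of the group curves. Here, ancestry weights were held constant across age, while Europeans, with their larger volumes, dominated the oldest data. The age term probably absorbed that imbalance, although refitting has not confirmed this.

I would proceed as follows.

1. Generate both predictions at each woman's age and height. Expect the widest gaps in the oldest and tallest.
2. Put the controls on the cases' scale by multiplying each score by her 2012 prediction divided by her 2023 prediction. This step matters most.
3. Estimate the matched difference on that common scale.
4. Score everyone again with GLI 2012 Other, an average that preserves the original age trajectory.

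Lead with the recommended GLI 2023, and present both if the conclusions diverge. Neither is well supported by data at ninety.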